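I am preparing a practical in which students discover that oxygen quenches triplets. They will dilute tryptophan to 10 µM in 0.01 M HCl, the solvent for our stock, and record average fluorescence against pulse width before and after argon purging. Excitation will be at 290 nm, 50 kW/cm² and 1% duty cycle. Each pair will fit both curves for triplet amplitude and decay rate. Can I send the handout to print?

The handout treats the emitting molecules as one population that can only get darker during a pulse. Near a pKa there are two populations, and light can transfer molecules from one to the other. If the receiving form is brighter and the transfer takes about as long as the darkening, the expected decay can flatten or turn upward.

Your solvent puts tryptophan near pH 2, close to its carboxyl pKa, with no buffer. Under those conditions its fluorescence rises from about 0.5 to 10 µs, probably because excitation encourages the dim cation to shed a proton. That covers the triplet relaxation in air. Students may still see a change on purging, but their amplitudes will be too small and their rates unreliable, and some may decide that no triplet forms in air at all.

Rewrite the dilution step before printing. Supply 40 mM HEPES, made from 4.77 g per 500 mL and titrated to pH 2 with HCl before filling to the mark. Explain that, although it is normally used near neutrality, here it makes the unwanted rise negligible, seemingly by speeding the transfer of protons. Rehearse with a 0–40 mM series at 50 kW/cm² to verify that the rise disappears and the shape stabilises. Then have students use the 40 mM solution for both the aerated and purged runs.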